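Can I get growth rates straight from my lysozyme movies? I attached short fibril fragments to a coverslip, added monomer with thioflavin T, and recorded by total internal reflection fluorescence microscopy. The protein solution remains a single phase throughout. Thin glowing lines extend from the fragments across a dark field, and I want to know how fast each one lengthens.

Yes, measure them from the movies. Thioflavin T images become unreliable for timing when protein sits in condensates, which glow before any amyloid exists and may look no different afterwards. Your solution is a single phase, so there are no glowing droplets to confuse with fibrils, and an advancing tip marks growth. Trace each well-separated fibril through the frames, convert pixels to micrometres, and fit length against time during its growing stretches. Report the distribution of slopes across independent preparations, noting any pauses separately.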